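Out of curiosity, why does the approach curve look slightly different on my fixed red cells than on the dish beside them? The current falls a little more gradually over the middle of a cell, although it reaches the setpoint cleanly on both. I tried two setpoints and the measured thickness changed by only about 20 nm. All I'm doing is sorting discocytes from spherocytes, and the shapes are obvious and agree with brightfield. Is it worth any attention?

No, it needs no attention for what you're doing. A slightly different approach curve over a cell is normal.

The likeliest reason is geometry. The dish is flat and blocks the current evenly as the pipette closes in, whereas a curved or sloping cell surface leaves a wider escape path on one side, so the current falls more gradually. Differences in surface charge and a little residual give in the fixed cell can contribute too.

Your setpoint comparison was the right check. A 20 nm shift is about 1% of a red cell's roughly 2 µm rim thickness, and tiny beside the difference between a dimpled disc and a sphere. It would only matter if you began measuring stiffness or height differences of a few tens of nanometres. Keep one setpoint across your samples and carry on sorting.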